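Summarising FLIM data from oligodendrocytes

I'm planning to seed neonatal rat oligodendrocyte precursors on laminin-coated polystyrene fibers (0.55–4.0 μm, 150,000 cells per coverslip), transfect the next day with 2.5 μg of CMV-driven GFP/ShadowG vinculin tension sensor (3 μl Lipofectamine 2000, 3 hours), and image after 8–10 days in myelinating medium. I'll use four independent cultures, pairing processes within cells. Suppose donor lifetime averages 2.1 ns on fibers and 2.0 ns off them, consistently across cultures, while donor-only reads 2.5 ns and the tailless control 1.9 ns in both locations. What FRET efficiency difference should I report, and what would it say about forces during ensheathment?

Taking efficiency as one minus the ratio of sensor to donor-only lifetime, I get 16% on fibers, 20% off them and 24% for the tailless control.

If this misled me despite good controls, what would they have missed? Extra vinculin could alter differentiation or outgrowth, which lifetime controls cannot reveal. But paired processes share the same cell's expression level and maturity, so overexpression would have to create a location-specific difference. I think it is more likely to modify the size of a real one slightly.

Could polystyrene shift lifetimes through its refractive index or background fluorescence? It would need to add 0.1 ns to the sensor while leaving both controls unmoved. Since their lifetimes bracket the sensor's, I find that implausible at comparable brightness.

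I would report FRET efficiency as 4 percentage points lower on fibers, at 16% versus 20%. Both values lie below the unloaded 24%, indicating that vinculin bears load in both locations, with greater average tension in processes engaging fibers. That average could reflect more force per molecule or a larger loaded fraction, so I would not convert it into a total gripping force.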